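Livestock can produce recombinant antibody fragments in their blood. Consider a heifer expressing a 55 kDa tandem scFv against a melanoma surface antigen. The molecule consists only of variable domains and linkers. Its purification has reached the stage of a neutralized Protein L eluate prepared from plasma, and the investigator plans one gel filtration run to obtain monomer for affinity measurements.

The feed is rich in bovine IgG, which has the Fc that this product lacks. Some IgG can survive Protein L capture despite the resin's reputed selectivity. Apply the eluate to Protein G in PBS at pH 7.2, and take the unbound product forward. Gel filtration then separates most albumin–product complexes into earlier fractions, but leaves a bovine kappa species of approximately 50 kDa with the monomer. Select fractions by albumin immunoassay and by silver-stained nonreducing gels that resolve this species from the product, since peak shape will not expose it.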